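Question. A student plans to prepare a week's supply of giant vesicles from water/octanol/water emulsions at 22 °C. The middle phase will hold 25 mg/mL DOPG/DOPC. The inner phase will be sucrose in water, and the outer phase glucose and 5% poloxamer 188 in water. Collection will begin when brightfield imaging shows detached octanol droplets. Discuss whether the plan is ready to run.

Model answer. The plan judges success by a by-product. Whenever success and failure release the same by-product, seeing it cannot distinguish them.

Here free octanol appears whether a vesicle survives or breaks, and vesicles themselves show poorly in brightfield. The student could therefore store a tube containing hardly any. The risk is real because, without glycerol, 5% poloxamer can cause rupture during oil separation. Outcomes vary widely between laboratories, for reasons not established.

The student should first examine a small batch by fluorescence, counting labelled membranes that retain an enclosed dye. If these are scarce and the background is bright, the next trial should use 0.1% w/v poloxamer outside and 0.02% inside. If separation then stalls, options supported by one salt-free setup are confined flow near 1 mm/s, more lipid or negative charge, and a one-minute spin at 2,000 × g.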